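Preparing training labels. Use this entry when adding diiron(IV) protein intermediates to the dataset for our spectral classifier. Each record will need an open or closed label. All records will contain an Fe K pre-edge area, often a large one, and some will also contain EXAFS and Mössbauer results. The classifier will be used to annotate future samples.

Some records will offer only a large area, which cannot support either label. Calling them all open would teach the classifier to mistake a noncentrosymmetric iron for an open core.

1. Model each site as symmetric closed, asymmetric closed and open, varying bridges and protonation. Always include a closed, asymmetric hydroxide form, because it can reach open-core intensity. That result comes from a high-spin methane monooxygenase calculation, so check it for each protein.

2. Apply one calibration against known complexes so that TD-DFT areas are comparable. Allow at least 10% error.

3. Test Fe–Fe distances against EXAFS, because open cores tend to be longer. Models can err by about 0.2 Å, so borderline values carry little weight.

4. Simulate Mössbauer spectra using both computed isomer shifts, allowing about 0.1 mm/s, and the measured splitting. One narrow doublet disfavors asymmetric closed cores. Check its position, since either topology can have similar irons.

5. Label each record by its best overall fit. Mark ties and records with only a large area as unassigned, and exclude them from training.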